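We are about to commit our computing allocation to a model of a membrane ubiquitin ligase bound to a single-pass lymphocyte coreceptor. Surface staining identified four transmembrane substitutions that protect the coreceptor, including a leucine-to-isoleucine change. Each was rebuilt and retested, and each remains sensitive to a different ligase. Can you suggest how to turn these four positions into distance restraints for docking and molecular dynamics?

Those restraints would assume that each mutation removed a contact, and docking will build that interface whether or not it exists. Protection can also come from interference introduced by the new side chain. Altered tilt, register, oligomerization or localization are possible, though unproven, explanations. Neither conservative chemistry nor ligase specificity excludes interference, so do this bench work before spending the allocation.

1. Most importantly, substitute a uniform valine helix of matching length for the entire hydrophobic core. Leave its boundary anchors, neighboring juxtamembrane sequence and cytoplasmic lysines native.

2. Verify near-normal surface abundance and assembly with any partners. Without these, the construct says nothing about recognition.

3. Measure its response alongside wild type and a resistant tail truncation. Use 1 − (log P − log B)/(log M − log B), taking geometric mean staining from ligase-positive cells for P, ligase-negative cells for M and coreceptor-negative cells for B.

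4. If the response survives, discard the restraints on replaced residues, because the ligase works without those side chains. Positions that were already valine need a second scaffold, such as polyleucine. If the response disappears while your other ligase remains effective, the native sequence probably matters.

5. Test several juxtamembrane positions at each end regardless. A model containing only the helices could omit the real determinant.

6. Try a range of nonpolar and weakly polar residues at each candidate. A recognition site should reject nearly all of them and have sensitive neighbors three, four and seven positions away. Effects on several faces that vary with the substitute point toward interference.

7. If the uniform helix was protected, return candidate residues to it and look for rescue, which may be slight.

Use any supported positions as tentative restraints only. These assays cannot show that two residues touch, or even that a protected mutant encounters the ligase, so the interface will need independent physical evidence.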